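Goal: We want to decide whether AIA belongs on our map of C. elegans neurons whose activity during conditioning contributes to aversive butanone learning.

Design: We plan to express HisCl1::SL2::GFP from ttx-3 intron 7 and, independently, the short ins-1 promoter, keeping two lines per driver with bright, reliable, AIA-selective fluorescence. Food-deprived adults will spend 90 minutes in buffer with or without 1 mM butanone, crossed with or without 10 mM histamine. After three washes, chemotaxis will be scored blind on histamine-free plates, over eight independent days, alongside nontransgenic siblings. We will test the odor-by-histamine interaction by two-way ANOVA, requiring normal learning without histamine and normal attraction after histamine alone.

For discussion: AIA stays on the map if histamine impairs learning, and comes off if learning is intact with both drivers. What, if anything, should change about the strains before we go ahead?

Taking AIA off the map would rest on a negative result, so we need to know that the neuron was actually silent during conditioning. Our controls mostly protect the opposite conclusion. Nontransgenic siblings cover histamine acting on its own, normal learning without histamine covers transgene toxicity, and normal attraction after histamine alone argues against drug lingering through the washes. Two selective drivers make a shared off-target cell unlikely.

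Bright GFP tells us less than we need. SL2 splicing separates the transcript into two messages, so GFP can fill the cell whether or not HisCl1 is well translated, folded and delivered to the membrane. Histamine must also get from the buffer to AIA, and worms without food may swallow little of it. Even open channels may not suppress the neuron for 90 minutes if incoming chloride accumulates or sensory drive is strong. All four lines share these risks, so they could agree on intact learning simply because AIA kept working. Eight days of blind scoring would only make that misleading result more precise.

Suppose, though, that imaging removed those doubts and the worms still learned. We would know that they can manage without AIA, whereas our map asks whether it contributes. The neurons that sense butanone feed several interneurons in parallel, so there is a real risk that others compensate, and all four selective lines would hide AIA's role in the same way.

Since we do not know which cells might compensate, it makes sense to silence a wider set and then give AIA back. We should add a line that expresses HisCl1 reliably in AIA and several other neurons, for example from gcy-28d, scoring which cells it labels. If that line loses learning on histamine, we knock down HisCl1 in AIA with sense and antisense RNA, using a parallel GFP knockdown to check that the effect stays in that cell. Recovery of learning would show that AIA contributes alongside other neurons. The selective lines remain useful comparisons, but intact learning in them alone should not take AIA off the map.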